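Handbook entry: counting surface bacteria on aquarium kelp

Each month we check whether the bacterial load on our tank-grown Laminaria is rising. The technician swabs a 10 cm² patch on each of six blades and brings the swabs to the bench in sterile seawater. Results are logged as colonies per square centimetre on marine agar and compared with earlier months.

Swabbing damages algal cells, which matters when 16S primers amplify the released chloroplast DNA. Sequencing surveys can therefore benefit from a detergent–enzyme wash and a clearing spin. This check counts colonies, and chloroplasts form none, so swab as usual.

1. Vortex each swab in a known volume to release the bacteria.
2. Plate tenfold dilutions so that one is countable.
3. Incubate under the usual conditions to keep months comparable.
4. Multiply colonies by the dilution factor and suspension volume, then divide by plated volume and swabbed area to obtain surface density.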